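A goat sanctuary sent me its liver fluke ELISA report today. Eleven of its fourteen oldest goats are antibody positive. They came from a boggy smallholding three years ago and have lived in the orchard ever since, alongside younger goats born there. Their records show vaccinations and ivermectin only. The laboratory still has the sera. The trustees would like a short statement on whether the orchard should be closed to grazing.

Three years sounds long enough to blame the orchard, but ivermectin does not kill fluke. Antibodies fading within months is something I can expect only after effective treatment. Survivors from the smallholding could be keeping all eleven positive.

I will confirm everyone's grazing history, bleed the younger goats too, and get numerical results from an assay suitable for goats: S/P% = 100 × corrected sample optical density / corrected positive control optical density. I will plot these by age and origin alongside coproantigen results or egg counts. Modest levels and sparse eggs confined to the incomers would suggest persistence. High levels and strong faecal results in both groups would suggest ongoing infection. Positive faeces alone cannot date anything.

Those patterns are borrowed from limited cattle evidence, so my deciding test is to follow seronegative goats that eat no fresh forage from elsewhere. I will repeat serology in late autumn and test faeces in late winter. Conversion would implicate the orchard. Otherwise I will report low risk that season and recheck after a wet year. Meanwhile, their vet should assess the positive goats for treatment.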